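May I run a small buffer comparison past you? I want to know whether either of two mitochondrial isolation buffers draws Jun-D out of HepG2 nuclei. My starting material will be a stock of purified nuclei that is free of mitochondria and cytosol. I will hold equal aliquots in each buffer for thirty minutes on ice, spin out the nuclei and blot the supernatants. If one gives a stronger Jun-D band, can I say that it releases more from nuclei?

Yes, that is the right reading. Jun-D misleads when a sample includes mitochondria from cells such as HepG2, because it resides in those organelles as well as in the nucleus, as does c-Jun. A band in a crude mitochondrial fraction from whole cells therefore does not establish a nuclear origin. Your tubes start with nuclei and contain no mitochondria, so any Jun-D entering the buffer has come from the nuclei.

Divide the stock evenly and resuspend the aliquots in identical volumes of the two buffers. Give them the same thirty minutes on ice, pellet them together and draw off the supernatants. Load equal volumes, since you want the amount released from a fixed number of nuclei, and run your normal Jun-D western blot.

Compare the band intensities across your replicates as you ordinarily would. Report the buffer with the stronger supernatant band as releasing more nuclear Jun-D, and choose the one with the weaker band for keeping Jun-D in the nuclei.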